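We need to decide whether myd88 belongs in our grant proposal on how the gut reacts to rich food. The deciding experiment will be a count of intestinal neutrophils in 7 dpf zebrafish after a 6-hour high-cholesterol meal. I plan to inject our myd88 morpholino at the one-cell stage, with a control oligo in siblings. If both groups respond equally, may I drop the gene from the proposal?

You could discard a relevant gene merely because the injected oligo had worn off before the meal. Deliver it through the water instead, since plain morpholino partially knocks down gut genes in these larvae. Soak them in 20 µM from 6 dpf for 24 hours and throughout feeding, with siblings in matched control oligo.

This prevents myeloid accumulation when ASC or IL-1β is targeted. Efficacy against myd88 isn't established, so equal counts would leave your question open. Run the soak, and give the gene priority in the proposal if the response shrinks.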